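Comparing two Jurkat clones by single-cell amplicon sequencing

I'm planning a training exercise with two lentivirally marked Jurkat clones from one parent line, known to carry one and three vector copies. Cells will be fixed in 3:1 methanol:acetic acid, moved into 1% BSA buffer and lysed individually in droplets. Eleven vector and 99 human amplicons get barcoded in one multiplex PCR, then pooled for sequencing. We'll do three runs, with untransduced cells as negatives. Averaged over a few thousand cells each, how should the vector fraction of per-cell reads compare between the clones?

The three-copy clone should have a vector fraction a little under three times that of the one-copy clone. With roughly diploid reference loci and similar amplicon efficiencies, one copy contributes 11 templates against 198 human ones, or about 5% of reads. Three copies contribute 33, or about 14%. The ratio is about 2.7 because vector reads also enlarge the denominator. If you divide vector reads by human reads instead, expect close to threefold.

Could PCR saturation flatten that difference? The vector amplicons would have to reach their own plateau ahead of the rest. Here, each starts from just one or three templates, on either side of the two copies at a typical human locus, and total template differs by only about 10% between clones. All the amplicons in a droplet also share polymerase, nucleotides and barcoding primers, so running short of these slows them together and largely preserves their proportions. Appreciable compression is unlikely over this range.

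The absolute percentages may shift with primer efficiency, but both clones use the same panel, fixation and parental background, so their ratio should hold. Individual cells will scatter because of dropout and uneven amplification, especially with one copy, while means over a few thousand cells should separate cleanly in all three runs. Untransduced cells should sit near zero.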